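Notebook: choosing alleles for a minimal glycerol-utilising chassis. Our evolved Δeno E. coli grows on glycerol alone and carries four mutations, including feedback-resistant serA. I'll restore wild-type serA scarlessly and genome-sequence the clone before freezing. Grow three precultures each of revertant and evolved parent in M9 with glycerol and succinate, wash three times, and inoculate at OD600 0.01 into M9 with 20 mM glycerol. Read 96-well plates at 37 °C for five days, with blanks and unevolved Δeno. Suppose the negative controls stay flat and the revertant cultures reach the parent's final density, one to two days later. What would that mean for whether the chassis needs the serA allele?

Reaching the same final density would tell me that something in those wells converted glycerol to biomass with a similar yield. Without enolase, carbon presumably reaches pyruvate through serine, and wild-type SerA throttles that route as serine accumulates. The other three mutations might keep serine low enough to permit some flux, so slower growth of a true revertant is plausible.

Could carryover explain it? Three washes and that small inoculum leave far too little succinate or stored carbon to support full growth, and unevolved Δeno would stay flat in the same medium. Contamination is also unlikely with clean blanks and growth from all three precultures.

What bothers me is that my revertant is an evolved strain sitting one mutation away from a known solution. Many changes in SerA's regulatory domain could weaken feedback again. Unevolved Δeno may need several mutations, so its failure to grow cannot exclude this, and sequencing before freezing would miss rare or later variants. Each well starts with roughly a million cells, and one mutant needs about twenty doublings to match that number. At a two-hour doubling time, that costs forty hours, squarely within my delay. At five hours, it costs four days, and escape would fit only if mutants had already been enriched in the precultures. Those contain glycerol, so enrichment is possible, and it could even make the replicates agree.

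I would therefore conclude, fairly confidently, that the allele speeds the establishment of growth, while leaving open whether it is required. Renewed evolution is a serious enough risk that the allele stays in the chassis until I have examined what grew. I'll isolate cells from each revertant endpoint, repeat the same preculture and growth assay beside the frozen revertant, and genome-sequence those isolates. A lost delay with new mutations would mean that the function had been regained or replaced. A persistent delay with an unchanged genome would mean that the chassis can do without the allele, at a cost in speed.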